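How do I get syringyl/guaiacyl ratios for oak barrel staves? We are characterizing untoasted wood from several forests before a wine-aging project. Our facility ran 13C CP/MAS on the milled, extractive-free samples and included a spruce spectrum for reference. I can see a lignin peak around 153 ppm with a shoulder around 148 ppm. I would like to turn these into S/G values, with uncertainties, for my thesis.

Fit all your oak spectra with one constrained peak model, allowing only amplitudes to differ between staves. Subtracting the spruce is tempting and would order them about right, but it roughly halves S/G and narrows the spread. Softwood has its own shoulder near 153 ppm, so subtraction probably discards real S signal. Fitting comes much closer to HSQC and pyrolysis mass spectrometry.

1. Assign 153 ppm to S carbons 3 and 5, and 148.5 and 146.5 ppm to G carbons 3 and 4. Include neighboring signals that overlap your window.

2. Start with pseudo-Voigt lines that are 90% Gaussian and 10% Lorentzian. Starting values matter, so take positions and widths from two-dimensional carbon correlation spectra of 13C-enriched wood if available. Otherwise, estimating widths from your spruce and most S-rich oak is reasonable but untested.

3. Fit a representative stave, keeping positions within about 0.1 ppm of established values and letting widths and shapes adjust slightly.

4. Lock every position, width and shape, then fit all the spectra. This is the essential constraint.

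5. Use the areas to calculate S/G = A(153)/[A(148.5) + A(146.5)]. Both units contribute two carbons, so no correction is needed.

6. Repeat everything about seven times from different starting conditions, varying the Gaussian fraction from 90% to 10%. Report the mean and standard deviation. The latter, typically 0.1–0.2, reflects fitting sensitivity rather than accuracy.

Ask your facility about its settings. Equal S and G cross-polarization efficiency is reasonable at a 50 MHz carbon frequency, spinning near 7 kHz and a 2 ms ramped contact. At higher fields or speeds, verify it or use multiCP.

The approach should transfer from poplar to oak, but results between labs are mixed. Inspect residuals for your extreme ratios and compare several staves with HSQC, treating agreement as supportive because HSQC is semi-quantitative. Avoid calibrating against thioacidolysis, which sees only ether-linked units and tends to read higher.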